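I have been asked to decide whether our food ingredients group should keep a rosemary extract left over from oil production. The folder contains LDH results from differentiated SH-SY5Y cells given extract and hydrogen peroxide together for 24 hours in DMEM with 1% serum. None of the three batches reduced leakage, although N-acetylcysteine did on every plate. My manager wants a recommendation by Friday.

I can't reject the extract yet. That medium can conceal protection by carnosic acid, a rosemary constituent that works in Neurobasal without pretreatment. N-acetylcysteine rescues either way, so it wouldn't have warned me.

I'll give half my cultures a day in serum-free Neurobasal-A with 0.4% antioxidant-free B27, keeping the rest in DMEM. Then I'll repeat the simultaneous dosing at equally damaging peroxide levels, including 5 µM carnosic acid. The evidence is thin and may not extend to extracts, so I'll compare rescue between media directly. Friday's memo will say "undetected in DMEM at this injury level, retest pending."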